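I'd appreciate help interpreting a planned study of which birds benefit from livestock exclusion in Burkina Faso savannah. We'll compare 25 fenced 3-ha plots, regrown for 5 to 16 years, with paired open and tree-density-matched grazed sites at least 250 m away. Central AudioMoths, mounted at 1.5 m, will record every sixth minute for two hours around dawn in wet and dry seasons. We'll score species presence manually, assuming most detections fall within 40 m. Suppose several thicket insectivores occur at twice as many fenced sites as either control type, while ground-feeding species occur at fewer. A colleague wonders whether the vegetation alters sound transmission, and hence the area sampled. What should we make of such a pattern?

Read it as a real shift in the community, with exclusion favouring thicket insectivores at the expense of ground feeders. The tree-matched controls point to understorey regrowth, which adds cover and removes bare foraging ground.

Sound transmission is unlikely to explain this. Denser vegetation would shrink the area sampled inside fences, making the insectivore gain conservative. It could push ground-feeder detections down, but 40 m of regrowth should cost only a few decibels, and presence needs just one identifiable call across many recordings. A compact 3-ha plot also extends roughly 90 m from its centre, so most birds you hear will be using the plot itself.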